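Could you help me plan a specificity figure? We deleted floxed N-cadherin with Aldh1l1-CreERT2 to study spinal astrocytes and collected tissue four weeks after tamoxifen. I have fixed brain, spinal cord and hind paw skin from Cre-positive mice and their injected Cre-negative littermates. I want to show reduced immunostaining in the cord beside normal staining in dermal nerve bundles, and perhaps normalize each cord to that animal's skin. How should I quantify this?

Drop the normalization, because those bundles may have lost N-cadherin too. Despite its reputation as an astrocyte line, this driver can lower a floxed protein in tongue nerves, whose Schwann cells contain Aldh1l1. That evidence covers one protein and may not carry over to skin, so make the skin panel a test.

1. Co-stain skin for Aldh1l1 and S100. If you can obtain Cre reporter mice, also count the fraction of SOX10-positive nerve cells labeled, since endogenous protein does not prove transgene activity.
2. Outline bundles with PGP9.5 so that you include any that have lost N-cadherin.
3. Measure background-subtracted N-cadherin within their S100-positive area. Compare genotypes using one mean per mouse, and compare the cords between genotypes separately.
4. Allow for a partial decrease, since axonal N-cadherin will survive glial deletion.
5. If skin looks unchanged, confirm induction in brain and test nerve DNA for recombination before calling it spared.

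Until then, treat Schwann cells and ganglionic glia as possible contributors to any change in paw sensitivity.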